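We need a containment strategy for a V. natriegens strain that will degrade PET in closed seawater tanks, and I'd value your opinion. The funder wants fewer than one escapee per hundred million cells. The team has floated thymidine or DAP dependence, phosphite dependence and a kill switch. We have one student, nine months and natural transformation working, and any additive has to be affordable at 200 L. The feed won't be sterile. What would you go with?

I'd go with phosphite dependence. Phosphite is cheap and scarce in seawater, and the approach can give escape frequencies far below your target in E. coli, although you'll have to establish that in V. natriegens. Thymidine and DAP cost more and can be supplied by other microbes in a nonsterile feed. A DAP-dependent strain may also be unobtainable, since added DAP doesn't appear to rescue loss of its synthesis in V. natriegens, possibly because of poor uptake. You'd first have to show that DAP supports growth with a regulated copy of the gene shut off. A single kill switch usually mutates too often to meet your limit.

The strain needs ptxD and a transporter that excludes phosphate, for which HtxBCDE is the established choice. You then delete the native phosphate and organophosphate uptake routes. Avoid PtxABC, which also admits phosphate.

- In months one and two, list the transporters on both chromosomes, integrate ptxD and htxBCDE, and confirm growth on phosphite as the sole phosphorus source.
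- In months three to five, stack the deletions by cotransformation, leaving the main phosphate transporters until last and supplying phosphite throughout.
- In months six and seven, remove the tfoX construct to limit reacquisition of transporters from environmental DNA, sequence the genome and measure escape.
- Use the last two months to test PET degradation and containment in real feed.

Start at 1 mM phosphite, which is only about 16 g of phosphorous acid per 200 L, neutralised before use. Monitor its concentration and your strain's abundance, because the resident community may consume it or outgrow you.

For the escape assay, plate at least a billion washed cells from each of three independent cultures on both rich and seawater media without phosphite, and watch for two to three weeks. Zero colonies puts you comfortably under the limit. Spike separate control plates with a few parental cells to show that escapees would be detected, and agree this assay with the funder early.

If the strain isn't phosphite dependent by month five, fall back on a thyA deletion plus a kill switch, tested in real feed. Either way, disinfect the effluent, since cells that cannot grow may still survive.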